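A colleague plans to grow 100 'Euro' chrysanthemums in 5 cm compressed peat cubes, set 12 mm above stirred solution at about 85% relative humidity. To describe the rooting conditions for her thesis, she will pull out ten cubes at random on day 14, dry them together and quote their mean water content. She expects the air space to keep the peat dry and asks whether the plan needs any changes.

The air space does not ensure dry peat, and pooling the cubes would erase the evidence. In this arrangement, expect roughly one cube in five to exceed 70% water by volume, with three or more roots stuck together between peat and solution. Wicking along those roots is the likely explanation. Just after transplanting, about a fifth can be expected to hold under 30%. These fractions are only rough guides, but no single mean conveys such a range.

The main change is to examine the roots before pulling anything out, because withdrawal can itself gather them into bundles. After noting gap and cube height, she should tally cubes whose roots have not reached the liquid, cubes with separate immersed roots, and cubes with a continuous wet bundle. She should regard the last group as wet without assuming that the second is dry.

She should then oven dry spares from each group individually. For these cubes, percent water is 100 × grams lost / 125. I recommend sampling on day 2 as well as day 14, and tabulating each group's frequency and moisture for both days.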